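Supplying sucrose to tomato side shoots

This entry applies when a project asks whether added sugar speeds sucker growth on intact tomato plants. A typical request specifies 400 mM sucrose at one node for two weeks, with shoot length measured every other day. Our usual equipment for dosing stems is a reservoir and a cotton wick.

Feed this concentration through a cut rachis, the leaf's central stalk. Even protected wicks can accumulate crystals from 300 mM upward, reducing delivery unpredictably.

1. Prepare the full 137 g/L, because dilution changes the question.
2. Trim the node's leaf to two basal leaflets, immersing the freshly cut tip immediately to exclude air.
3. Keep the tube filled so feeding continues.
4. After one week, recut 0.5 cm and reimmerse to renew the absorbing surface.
5. Pilot first, weighing tubes against evaporation blanks, because this procedure comes from rose.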